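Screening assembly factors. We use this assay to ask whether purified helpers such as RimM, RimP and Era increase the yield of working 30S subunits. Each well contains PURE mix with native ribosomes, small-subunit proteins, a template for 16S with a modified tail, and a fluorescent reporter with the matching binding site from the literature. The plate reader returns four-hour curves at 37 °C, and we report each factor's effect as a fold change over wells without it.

A fold change taken straight from these curves can understate a useful factor, because any reporter translation by native ribosomes pads both numerator and denominator.

1. Give native ribosomes the published reporter and, separately, a normal Shine–Dalgarno (SD) reporter. Divide the first output by the second to obtain leak. We measure this ourselves because labs' results are mixed, from undetectable to around 10%.
2. Run both reporters with engineered subunits alone. Discrimination is engineered output divided by native output on the candidate reporter. It matters because subunits made from unmodified parts are weak.
3. If the pair leaks, consider replacing the reporter's site with the complement of the standard strong SD, and the anti-SD with its own complement. Preserve antiparallel pairing and start-codon spacing, and add bS1, which this pair needs.
4. Repeat both measurements. Leak can drop to background, near 2%, but some pyrimidine-rich sites remain active.
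5. Choose low leak and high discrimination. New subunits may read other messages, since detection requires only that native ones ignore the reporter.
6. Confirm that wells without 16S template give background with every factor, so that gains can be credited to new subunits.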